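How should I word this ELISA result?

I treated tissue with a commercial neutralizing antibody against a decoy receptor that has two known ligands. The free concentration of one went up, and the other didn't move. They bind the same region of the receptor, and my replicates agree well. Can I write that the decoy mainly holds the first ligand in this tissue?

Best answer: Comparing the increases is common practice, but it confuses what was held with what was released. Your antibody could leave the second ligand attached, despite the shared region and the "neutralizing" label.

Check by loading each ligand onto its own receptor-coated wells first. Then add antibody at roughly your tissue exposure, or isotype IgG, without changing the ligand concentration. Wait about six hours, wash, and detect what remains. Calculate displacement as 1 − (antibody / isotype), using blank-corrected signals. Until you show that the second ligand comes off, call its result inconclusive.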